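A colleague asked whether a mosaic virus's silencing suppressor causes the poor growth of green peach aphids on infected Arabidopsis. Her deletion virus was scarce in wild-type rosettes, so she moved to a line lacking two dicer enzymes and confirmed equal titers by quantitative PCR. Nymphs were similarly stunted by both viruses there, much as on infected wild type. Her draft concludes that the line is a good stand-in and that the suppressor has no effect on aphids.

Neither conclusion follows yet. Aphids stay small when they are put off feeding and also when their food harms them. Removing dicers can switch the plant between these states, possibly by leaving the suppressor freer to act on other targets. Her similar weights could conceal a large suppressor effect. I recommend the following work, of which steps 2 to 4 matter most.

1. Run mock, intact and deletion treatments in both genotypes, checking titers again.
2. Weigh at least 24 day-old nymphs per treatment before and after five days, and calculate (ln final weight − ln initial weight)/days. Move them all to healthy wild type for a second interval. Recovery means regaining the growth rate of transferred mocks from the same genotype.
3. Record 12-hour electrical penetration graphs from about 15 separate adults per treatment. Compare phloem ingestion time with matching mocks overall and in each half, as differences may appear late.
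4. Score reduced ingestion with recovery as deterrence, and normal or increased ingestion without recovery as toxicity. Leave other combinations open. Then ask which treatment matches intact virus in wild type. If the deletion virus does so at restored titer, the suppressor is unnecessary as a trigger, although it may help by raising titer. A different mechanism seen only with intact virus in the mutant is a latent activity that does not explain normal infection.
5. Measure any candidate deterrent, such as an indole glucosinolate, and see whether resistance vanishes in plants unable to make it.
6. Check the attribution in plants expressing viral proteins singly and in pairs, including any overlapping protein the deletion truncates. One protein can cancel another's effect.

The revised draft should confine its claims to her ecotype, aphid clone and virus strain. Any toxicity will remain an inference until a toxin is identified, and none of these assays measures transmission.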